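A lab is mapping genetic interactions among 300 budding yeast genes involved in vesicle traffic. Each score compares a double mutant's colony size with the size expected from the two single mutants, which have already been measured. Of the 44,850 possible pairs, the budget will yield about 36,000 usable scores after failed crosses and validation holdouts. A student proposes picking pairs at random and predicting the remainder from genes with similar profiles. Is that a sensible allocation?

Each cross adds one entry to two genes' profiles, and profiles can be compared only at partners measured for both. If pairs are sampled with probability f, a partner is shared with probability f². Among N genes, scattering therefore supplies about Nf² shared partners.

Alternatively, crossing m random genes against everything leaves a fraction of about (1 − m/N)² unmeasured. Setting this equal to 1 − f gives m ≈ N(1 − √(1 − f)) partners common to all genes.

When half or more of a map is missing, such a panel can impute better, probably because scattering leaves too little overlap to identify similar genes. At 60% coverage or above, scattering is preferred.

Here f = 36,000/44,850 ≈ 0.80. Scattering supplies about 192 shared partners, against 166 for a panel. Overlap is plentiful, so the student should go ahead, drawing pairs at random and imputing the gaps.

Evidence on these designs is mixed and the thresholds are approximate. Check accuracy by correlating predictions with the holdout scores, keeping those out of all similarity and feature calculations.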